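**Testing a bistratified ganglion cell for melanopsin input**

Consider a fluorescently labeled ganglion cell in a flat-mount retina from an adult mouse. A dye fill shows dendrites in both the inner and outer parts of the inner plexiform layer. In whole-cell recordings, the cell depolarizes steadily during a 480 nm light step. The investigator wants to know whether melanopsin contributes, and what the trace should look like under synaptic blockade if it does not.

The customary approach is to apply L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM) and expect a flat trace, but these drugs can spare some OFF signaling. Incomplete block of GluK1-containing kainate receptors is the likely reason. For a cell with OFF input, predict a modest hyperpolarization lasting the whole step, possibly followed by a burst. Predict a nearly flat trace only after adding the GluK1 antagonist ACET (1 μM).

After control recordings, introduce L-AP4, then D-AP5 with DNQX, and finally ACET. Test each condition with 15-second steps covering roughly 11 to 13.5 log photons/cm²/s. Subtract baseline from the lower voltage envelope of the final five seconds, and examine offset on its own. Shrunken transients do not establish blockade. A melanopsin signal is a slow, intensity-dependent depolarization that survives ACET.

Laboratories report mixed results, and the leakage, characterized in a single cell type, may be invisible in population spiking. Confirm it locally by comparing voltage with and without ACET at matched perfusion times.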